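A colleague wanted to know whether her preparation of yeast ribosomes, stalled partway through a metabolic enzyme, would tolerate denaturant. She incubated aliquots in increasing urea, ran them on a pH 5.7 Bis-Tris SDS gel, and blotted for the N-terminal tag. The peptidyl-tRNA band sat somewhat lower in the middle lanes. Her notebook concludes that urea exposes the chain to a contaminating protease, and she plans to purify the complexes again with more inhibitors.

The new purification should wait, since this blot does not establish cleavage. Her reasoning assumes that an intact molecule always reaches the same height in SDS. On these acidic gels, however, peptidyl-tRNA can retain an effect of its earlier urea exposure and migrate faster at intermediate concentrations with its protein intact.

She can separate the two explanations on one gel. She should repeat the incubations, split each aliquot, treat one half with RNase A, and run both halves together. A substantially trimmed protein will still be short once its tRNA is gone. A tRNA-dependent shift will vanish, leaving full-length free chain at one height throughout the series. In that case she can keep the preparation, and should follow the band in each lane when measuring it. Only if differences remain should she pursue proteolysis, along with incomplete digestion and gel distortion.

Support for this behaviour is limited to one protein system, so the digest is also her test of whether it applies here. Neither outcome proves that the ribosomes stayed assembled, which needs a separate check above about 3 M urea.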